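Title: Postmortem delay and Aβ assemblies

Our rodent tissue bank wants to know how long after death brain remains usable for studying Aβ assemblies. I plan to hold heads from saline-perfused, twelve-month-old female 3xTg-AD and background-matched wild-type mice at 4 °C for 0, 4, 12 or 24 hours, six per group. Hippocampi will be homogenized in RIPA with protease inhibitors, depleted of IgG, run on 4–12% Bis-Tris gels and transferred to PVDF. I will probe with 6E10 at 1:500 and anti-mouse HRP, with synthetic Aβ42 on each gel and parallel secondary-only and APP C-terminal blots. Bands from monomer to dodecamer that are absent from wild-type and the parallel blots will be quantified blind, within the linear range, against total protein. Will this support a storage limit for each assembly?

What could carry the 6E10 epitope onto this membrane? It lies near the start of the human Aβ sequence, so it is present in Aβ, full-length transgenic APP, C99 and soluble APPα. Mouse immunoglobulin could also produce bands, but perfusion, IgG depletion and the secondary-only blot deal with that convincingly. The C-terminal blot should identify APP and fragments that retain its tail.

Soluble APPα runs well above the range being scored. But I also need to ask whether a band missing from wild-type must come from APP at all. These 3xTg-AD mice also express human P301L tau, which migrates in the neighbourhood of a dodecamer. Nothing about the epitope predicts a problem. It has simply been found experimentally that brain expressing mutant human tau, without human APP, can give a 6E10 band near 55 kDa. The evidence is thin, and tau itself is the suspected rather than proven source.

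This concern would not arise in an APP-only line, and it does not bear on the monomer band. It applies when human tau is present and a band near 56 kDa is counted, and both hold here. That band could be absent from wild-type and both parallel blots, so the dodecamer's storage limit might describe the decay of another protein.

I would add identically extracted, age-matched hippocampus from a P301L tau-only line, such as rTg4510, to the 6E10 and secondary-only blots. I would also probe for total human tau, since a blank control lane reassures only if it holds at least as much tau as the samples. If that lane shows the band, I would exclude it from the storage limits until identified, without subtracting the control signal.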